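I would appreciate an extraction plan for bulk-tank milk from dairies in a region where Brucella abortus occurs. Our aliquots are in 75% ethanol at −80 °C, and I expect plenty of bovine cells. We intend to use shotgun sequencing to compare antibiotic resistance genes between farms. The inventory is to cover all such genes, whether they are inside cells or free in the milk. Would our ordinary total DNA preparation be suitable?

Yes, use total DNA. Host background would justify depletion if you were hunting for a few Brucella cells, which remain detectable with HostZERO even after ethanol storage. Your inventory, however, includes free DNA. Depletion digests that DNA by design and can also lose some bacterial families, so it would remove part of what you want to count.

1. Given where the milk comes from, handle it under appropriate containment until it has been inactivated by your validated procedure.

2. Mix each stored sample thoroughly, including any precipitate, and withdraw the same milk equivalent from every farm. Keep a reserve.

3. Use a preparation that recovers both cellular and free DNA. Remove ethanol as that method requires, and do not discard a liquid fraction unless you know that it carries no DNA you need.

4. Lyse the material with bead beating so that tough bacteria contribute, then purify the DNA. Leave out any selective lysis or DNase pretreatment.

5. Carry kit blanks through every batch and sequence them. Reagents can contribute DNA of their own, and working experience makes Pseudomonadaceae a family to watch.

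6. Quantify the extracts and prepare all libraries in the same way, spreading farms across batches.

7. Sequence a few libraries first to see what fraction is nonbovine. Divide the number of nonbovine reads you need by that fraction to set the total depth.

8. Filter out cattle reads computationally, match the remainder to a resistance gene database and inspect the blanks for the same hits. Normalize for gene length and sequencing depth consistently across farms.

Many of your reads will come from the cow, which is the cost of keeping the free DNA. Budget for that depth and proceed with your ordinary total extraction.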